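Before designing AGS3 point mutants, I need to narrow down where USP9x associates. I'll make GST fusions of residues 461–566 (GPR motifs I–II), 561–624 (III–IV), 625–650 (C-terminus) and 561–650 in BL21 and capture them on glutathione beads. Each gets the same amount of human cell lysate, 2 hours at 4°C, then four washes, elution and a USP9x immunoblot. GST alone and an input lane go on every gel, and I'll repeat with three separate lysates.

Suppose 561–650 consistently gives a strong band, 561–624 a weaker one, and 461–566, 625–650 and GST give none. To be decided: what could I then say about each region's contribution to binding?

Comparing these bands assumes that the beads carry similar amounts of intact bait. Short, flexible extensions on GST can be clipped in BL21, and a severalfold shortage could explain a weak band, although a completely blank lane would need a more severe loss. A Ponceau or Coomassie stain should reveal trouble on that scale. Look most closely at 625–650, which adds only about 3 kDa to GST. Nothing you describe suggests that this has happened.

GPR motifs also bind GDP-bound Gαi from lysate, so USP9x could be recruited through another protein. However, motifs I–II should bind Gαi too, and their failure to recover USP9x argues against a generic Gαi bridge. Indirect association remains possible, but it wouldn't change which region you have mapped.

The boundary at 624 lies at about the end of motif IV, so the tail might help by completing or stabilizing that region, or by supplying additional contacts. Your fragments don't separate those possibilities, but either is a real contribution.

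With comparable intact baits, you could say that 561–624, containing GPR III–IV, is sufficient for detectable association with USP9x, and that 625–650 strengthens the association while being insufficient alone. Residues 461–566 show no detectable association on their own and aren't required for the C-terminal fragment to bind, although that doesn't exclude a supporting role in full-length AGS3. I would use 561–650 as the template for point mutants, concentrating on positions where III–IV differs from I–II and including the junction and tail. Then confirm useful mutants in the full-length protein, checking that they retain Gαi binding.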